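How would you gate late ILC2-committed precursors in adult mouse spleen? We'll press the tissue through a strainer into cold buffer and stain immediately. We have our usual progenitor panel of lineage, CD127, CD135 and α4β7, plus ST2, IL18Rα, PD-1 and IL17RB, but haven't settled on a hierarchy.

Enzymatic damage to epitopes is the usual concern, but your dissociation is mechanical.

I'd think harder about inheriting a definition made for earlier cells, because mandatory traits exclude real targets that happen to lack them. In drug-site mapping, requiring a drug to block its probe can reject true sites, possibly because the probe binds more tightly.

Requiring α4β7 could similarly make spleen seem empty of precursors. In marrow it diminishes as IL17RB rises, whereas IL18Rα disappears only after ST2 comes on. Whether spleen follows suit needs checking.

Start with Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, with no α4β7 restriction, and run marrow as a reference. Backgate to see what an α4β7 gate would cost. Before calling the splenic cells precursors, check that they lack T-bet and RORγt and yield mostly ILC2s in culture.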